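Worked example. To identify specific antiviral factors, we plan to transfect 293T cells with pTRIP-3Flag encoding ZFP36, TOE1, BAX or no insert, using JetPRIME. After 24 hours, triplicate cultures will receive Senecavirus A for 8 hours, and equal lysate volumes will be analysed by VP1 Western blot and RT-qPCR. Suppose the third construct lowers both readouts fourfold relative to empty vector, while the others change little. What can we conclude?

At face value, a fourfold drop in both VP1 and viral RNA identifies BAX as an antiviral factor. However, both readouts also depend on how many healthy cells are available to support replication. Transfection stress is shared with the empty vector, but the effect of the insert is not. BAX permeabilises mitochondria, and its overexpression alone can drive substantial apoptosis in 293T cells within 24 hours, before the virus is even added.

Because most 293T cells take up plasmid, enough could be dying or detached to account for the whole fourfold difference. Equal lysate volumes do not correct for this, and agreement between the readouts does not help, since cell loss lowers both. Even normalising to a housekeeping gene would miss dying cells that remain attached but replicate virus poorly.

We therefore cannot conclude that BAX is specifically antiviral, and cell death is the likelier explanation. Measure viable cell number and caspase activation at infection and harvest, then repeat with a non-toxic BAX dose and an apoptosis-defective mutant.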